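An effect that depends on two conditions is easily missed by a test that provides only one.

In intestinal organoids, a compound can help a prostaglandin induce regenerative stem cells just after passaging, yet do nothing three days later. It probably sustains a regulator, YAP, that passaging briefly activates, and cannot start that activity itself.

In mice lacking any introduced light-sensitive protein, laser flashes normally leave movement unchanged. Under the sedating drug raclopride, the flashes can increase it, perhaps through arousal. In both examples, the background state decides whether a stimulus appears to work.

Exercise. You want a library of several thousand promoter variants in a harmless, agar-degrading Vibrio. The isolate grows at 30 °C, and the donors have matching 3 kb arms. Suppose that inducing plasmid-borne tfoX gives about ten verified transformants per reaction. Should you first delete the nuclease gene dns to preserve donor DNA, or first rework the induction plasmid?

Solution. The poor yield comes from applying one stimulus while leaving the background to chance, which can conceal most of a response. TfoX corresponds to the compound or the flashes. The counterpart of active YAP or the drug is QstR, a second regulator needed for DNA uptake and integration. If it is scarce, you would be protecting DNA that few cells can import.

Rework the plasmid first, since this takes only a swap. Organoids call for earlier dosing, but here you can provide the partner directly. Insert qstR after tfoX in the same inducible operon, retaining tfoX because qstR alone does very little. Compare transformation frequencies with tfoX and empty vector, using 300 ng of donor. Gains above 100-fold are possible but thinly documented. Turn to dns if yields stay low although competence genes are induced normally.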